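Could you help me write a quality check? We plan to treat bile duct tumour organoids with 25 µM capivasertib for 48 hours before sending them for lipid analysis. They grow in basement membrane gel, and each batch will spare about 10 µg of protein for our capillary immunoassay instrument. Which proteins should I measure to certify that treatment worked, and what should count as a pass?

Start with what you'll treat as constant, because two days gives cells time to adjust the abundance of a drug's target. A benchmark that responds to the experiment gets its own change credited to whatever you compare with it. Immunologists meet this when mutant and normal B cells share a mouse: the mutants can slow their neighbours' division, so the gap exaggerates their own gain.

Your tempting benchmark is total AKT. If it sinks as those neighbours do, pAKT/total AKT will overstate any gain in phosphoprotein, and a well-treated sample will look underloaded.

Sustained treatment with ATP-competitive inhibitors such as capivasertib can lower total AKT, as it does in some gallbladder cancer lines. I can only suspect it in your organoids, so run about three independent pilots with matched vehicle and a viability assay.

Wash the organoids free of gel before lysis so its protein isn't counted, then measure pS6, pPRAS40, pAKT S473 and total AKT, each separately against total protein. Take pAKT's expected direction from the pilots, since a rise is usual but not universal, and fix your limits before collecting lipid data. Then write: "Pass if pS6 and pPRAS40 are below vehicle, with even total protein. Reduced total AKT is acceptable but not required."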